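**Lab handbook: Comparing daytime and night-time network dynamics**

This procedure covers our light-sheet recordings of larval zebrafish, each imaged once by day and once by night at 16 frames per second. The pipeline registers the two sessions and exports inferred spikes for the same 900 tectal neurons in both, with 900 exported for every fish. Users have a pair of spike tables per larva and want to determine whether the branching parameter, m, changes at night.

A hasty comparison can mistake lower cell yield for lower m, because slow imaging of a small, fixed sample biases multistep regression downward. Our sessions share one large set of neurons, so yield cannot explain a difference.

1. Retain all 900 cells, since counts are already equal and far above the rough danger zone of under 100.
2. Sum their spikes and fit the lagged regression slopes to r_k = b·m^k, using identical lags so that sessions are comparable.
3. Check stationarity, because drift can mimic persistent activity.
4. Compare day and night within each fish, since the recordings are paired.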